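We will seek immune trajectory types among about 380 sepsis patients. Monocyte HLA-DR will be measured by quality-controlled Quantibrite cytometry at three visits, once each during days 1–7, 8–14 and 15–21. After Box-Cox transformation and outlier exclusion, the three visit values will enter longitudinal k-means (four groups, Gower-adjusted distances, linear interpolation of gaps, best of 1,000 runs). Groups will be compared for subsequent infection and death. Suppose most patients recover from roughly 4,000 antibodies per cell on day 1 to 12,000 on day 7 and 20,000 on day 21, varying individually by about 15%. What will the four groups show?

The algorithm treats each visit as a single time point, so it matters how much HLA-DR changes within a window. In the first week it triples. Two patients on exactly the same course would read about 4,000 and 12,000 antibodies per cell if sampled on days 1 and 7, whereas individual variation at those levels is only about 600 to 1,800. Later windows matter less, with rises of roughly 20–30% within each.

If first visits are spread across the week, sampling day will therefore be the main source of variation in the first value and a major driver of the clustering. Box-Cox transformation, Gower adjustment and repeated runs cannot correct this, because none uses the actual day. K-means will return four groups even from one shared curve. Early-sampled patients will look profoundly suppressed and then rebound steeply, while late-sampled patients will look mildly affected. Outcomes could differ too if sicker patients tend to be sampled sooner.

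We will therefore tabulate sampling day by cluster and model HLA-DR against actual days since onset, using a mixed-effects curve. We will seek subtypes only in patients' departures from that curve, and relate these to events occurring after the measurements.

Under the stated assumptions, the four groups will largely be slices of one recovery course, separated by the day of the first sample and partly by ordinary individual variation. They should not be read as distinct immune trajectory types.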